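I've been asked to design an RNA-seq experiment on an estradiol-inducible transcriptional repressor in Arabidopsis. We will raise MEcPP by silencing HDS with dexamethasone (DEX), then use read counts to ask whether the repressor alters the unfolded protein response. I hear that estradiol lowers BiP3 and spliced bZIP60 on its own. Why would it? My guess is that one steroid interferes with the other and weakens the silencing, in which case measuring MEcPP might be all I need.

My guess doesn't fit. After 30 μM estradiol, HDS protein still falls and MEcPP accumulates as usual, yet the markers are induced less. I can't blame the XVE activator either, because the suppression occurs in the parent, which lacks it. The mechanism is unknown. A normal MEcPP measurement would give me false comfort, and sequencing won't help, since the change is already in the RNA I extract.

I can design around it without an explanation. What I most need is libraries from the stressed parent, with and without estradiol. Otherwise the inducer's effect will look just like the repression I'm hoping to find.

First, I'll grow parent and repressor line together and split each between estradiol and matched DMSO, with four independent pools per group.

Second, I'll spray 30 μM estradiol or vehicle at nine days after germination, give everything 15 μM DEX at eleven, and freeze tissue at fourteen. Growing them on estradiol throughout would stunt even the parent.

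Third, I'll confirm repressor induction and balance the four groups across library batches. For spliced bZIP60, I'll need enough depth to count reads spanning the splice junction.

Fourth, I'll fit the counts with genotype + estradiol + genotype:estradiol, using parent and DMSO as reference levels. The estradiol coefficient gives the chemical's own effect. The interaction gives the repressor line's log2 fold change minus the parent's, which is the construct's effect if estradiol itself acts equally in both. I'll report it with confidence intervals and adjusted p-values. Suppression isn't established for other transcripts, but the same libraries control for it there too.

That interaction includes anything XVE activation does, so promising genes will go on to an empty-vector comparison. Genes that drop similarly in both lines stay off my candidate list. I'll request sixteen libraries, eight of them parental.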